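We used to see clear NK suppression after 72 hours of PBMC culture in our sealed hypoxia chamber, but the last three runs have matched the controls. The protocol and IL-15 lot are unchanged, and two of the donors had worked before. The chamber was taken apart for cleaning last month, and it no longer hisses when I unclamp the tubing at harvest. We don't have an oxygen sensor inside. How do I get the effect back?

Your chamber has most likely been leaking since it was reassembled. Losing the hiss suggests it no longer holds pressure, so the cells may be sitting near room-air oxygen. I would restore the seal before changing the cultures.

1. Check that the O-ring is present, clean, undamaged and evenly seated. Replace it if it is flattened or cracked, and grease it lightly if the manufacturer allows.
2. Inspect the ring clamp, ports and tubing, especially where the clamps pinch. Replace creased tubing, and check the lid and base for cracks.
3. Close the outlet, admit a very small amount of gas within the manufacturer's pressure limit, and clamp the inlet. Brush soapy water over the joints and look for bubbles, then confirm that it still hisses several hours later.
4. If it holds, check the cylinder's composition and flow, particularly if it was recently changed. Flush at about 20 L/min for five minutes, and repeat after an hour to clear oxygen released from the plastic and medium.
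5. Borrow or buy a small oxygen logger and run the chamber for 72 hours with medium only. Anaerobic indicator strips cannot verify 1% oxygen.

Once oxygen holds steady, repeat with a donor that worked before, keeping a dish of water inside for humidity. If it won't seal, borrow another chamber or an oxygen-controlled incubator, and treat the last three runs as unverified hypoxia.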